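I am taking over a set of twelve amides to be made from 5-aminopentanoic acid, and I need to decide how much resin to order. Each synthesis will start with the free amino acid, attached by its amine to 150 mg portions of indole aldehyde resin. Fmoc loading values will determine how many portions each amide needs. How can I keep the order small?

Loading values for these amino acids run about threefold higher with molecular sieves than with orthoformate, even in the acetic acid/methanol that dissolves them. Habitual orthoformate would inflate my order.

Per portion, I'll shake 5 g of 3 Å sieves, resin and 5 mL anhydrous methanol with 2.43 mmol amino acid dissolved in 7.5 mL glacial acetic acid (37 °C, 18 hours). After removing the sieves, I'll reduce with 229 mg NaBH3CN in 2.5 mL anhydrous methanol (room temperature, 18 hours), vented in the hood for hydrogen and HCN, collecting cyanide waste. I'll wash out the dust and size my order from that resin's loading.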